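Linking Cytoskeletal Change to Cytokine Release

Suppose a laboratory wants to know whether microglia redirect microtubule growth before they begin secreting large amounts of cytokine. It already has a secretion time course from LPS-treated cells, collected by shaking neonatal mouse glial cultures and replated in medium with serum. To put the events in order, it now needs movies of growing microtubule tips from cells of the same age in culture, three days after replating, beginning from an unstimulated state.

The comparison requires a reporter that appears quickly and leaves the cells unstimulated. Conventional advice holds that microglia resist AAV and that single-stranded genomes take five to seven days to express. Following it would mean imaging older cells than those used for secretion, or developing mRNA delivery unnecessarily. Permissiveness, however, depends on the capsid and culture conditions. In this preparation, the catalogue capsid AAV-DJ gives expression within two days.

1. Purchase single-stranded AAV-DJ, sometimes labeled AAV2/DJ, encoding a plus-tip-binding peptide and eGFP as a fusion under the CBh promoter. Self-complementary packaging is unnecessary.
2. Replate the microglia onto glass coated with collagen IV, using DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. Complete all work within four days.
3. One day later, transduce at an MOI of 5 × 10^4 vector genomes per cell. Use volume = cell number × MOI ÷ titer. For 100,000 cells and 2 × 10^12 genomes/mL, this is 2.5 µL.
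4. After two more days, record five-minute baseline movies. Fluorescence should be weak and similar between cells. This keeps comets distinct, so dimness alone does not justify more virus.
5. Compare virus-only and untreated cultures by qPCR for Nos2, Ptgs2 and Il1b, including an LPS positive control. No detectable induction by virus is expected, although this panel can miss interferon responses.
6. Stimulate transduced cells, film them at intervals and sample their medium. With 5 µg/mL LPS, expect growth to turn more outward within roughly an hour and tracks to be most numerous near four hours.

Support for this procedure comes from one laboratory, and experience elsewhere is mixed. Before committing a new lot, try one-third, one and three times the dose, count fluorescent cells, and adopt the lowest dose giving trackable comets. Reserve specialized capsids or mRNA for a failed pilot, intact tissue, or adult, human or serum-free cultures.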